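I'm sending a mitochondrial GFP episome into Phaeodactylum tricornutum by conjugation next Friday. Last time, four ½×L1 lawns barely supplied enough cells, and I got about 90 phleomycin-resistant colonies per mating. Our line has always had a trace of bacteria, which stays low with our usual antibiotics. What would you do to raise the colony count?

On Monday, spread your diatoms on ½×L1 agar made with 50 mL LB per litre, and leave them lit at 18°C until Friday. Compared with your unsupplemented lawns, expect roughly twice the cells and twice the colonies from each equal portion. A trace of bacteria shouldn't put you off, provided the microscope shows no overgrowth at harvest. Resuspend at 5 × 10⁸ cells/mL and mate as usual. Evidence beyond one strain is lacking, so include one mating from plain lawns at that same density to confirm the improvement.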